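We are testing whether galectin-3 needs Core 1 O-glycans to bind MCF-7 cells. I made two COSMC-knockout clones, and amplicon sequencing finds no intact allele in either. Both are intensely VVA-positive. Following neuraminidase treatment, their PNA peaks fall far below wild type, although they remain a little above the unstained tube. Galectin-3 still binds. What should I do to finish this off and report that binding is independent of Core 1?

Make a C1GALT1 knockout in MCF-7 and compare its PNA staining with your clones. Removing the synthase reveals binding unrelated to Core 1, which an unstained tube cannot do. Removing COSMC may leave some real Core 1, because COSMC2, formerly dismissed as a pseudogene, appears to be a weak substitute chaperone. Neither clean sequencing nor intense VVA excludes this.

Run all the lines together after neuraminidase, with no-lectin and sugar-competition controls. Competition alone will only tell you that PNA is binding carbohydrate. Express relative binding as (COSMC clone − C1GALT1 knockout) / (wild type − C1GALT1 knockout), without equating it to glycan abundance.

If the whole population stays above the synthase knockout, disrupt COSMC2 too, choosing guides and genotyping primers that separate the homologs. Disappearance of the excess would implicate COSMC2. That check matters because the mechanism rests on lectin staining and may not operate in every line.

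Finally, repeat the galectin assay in the verified synthase knockout before claiming independence. Your present clones support only the statement that binding persists when Core 1 is strongly reduced.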